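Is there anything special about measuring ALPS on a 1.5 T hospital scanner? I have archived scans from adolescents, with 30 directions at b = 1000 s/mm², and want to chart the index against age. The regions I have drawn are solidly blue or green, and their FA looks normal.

Each voxel's signal pools all its fibres, but its colour shows only the dominant direction. At any field strength, hidden left–right fibres can therefore raise Dxx and inflate ALPS while FA looks ordinary. Divide the middle tensor eigenvalue by the smallest, black out your colour map wherever this λ2/λ3 ratio exceeds about 1.8, and redraw within the surviving blue and green, blinded to age. The cutoff has little validation, so first test it on known crossings and coherent tracts. Plot both versions, because masking can also remove real perivascular signal.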